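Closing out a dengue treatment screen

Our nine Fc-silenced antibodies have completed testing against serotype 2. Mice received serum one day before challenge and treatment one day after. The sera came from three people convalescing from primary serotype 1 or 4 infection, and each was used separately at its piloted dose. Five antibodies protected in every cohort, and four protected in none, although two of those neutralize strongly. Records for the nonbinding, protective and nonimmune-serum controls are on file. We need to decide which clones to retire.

Retire the four failures once the routine checks are complete.

1. Read the serum records. A screen can wrongly reject antibodies when mouse serum or a single monoclonal supplies the enhancement, because candidates then face different competitors from those in patients. These cohorts received human sera from suitable infections, so no repeat with another enhancer is needed.
2. Review the controls for each cohort. Nonimmune-serum and protective-control mice should have survived, and enhanced mice given nonbinding antibody should have reached humane endpoints. This shows that disease depended on immune serum and could be treated.
3. Compare each candidate's survival with that of its cohort's nonbinding control. Failure with all three donors is a sound basis for elimination, since one unusual repertoire cannot explain it.
4. Retire the two strong neutralizers along with the other failures. Potency against virus alone does not overrule survival in the relevant model.
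5. Advance the five protective clones and archive the donor details. Describe them as protective in mice, because benefit to patients remains untested.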